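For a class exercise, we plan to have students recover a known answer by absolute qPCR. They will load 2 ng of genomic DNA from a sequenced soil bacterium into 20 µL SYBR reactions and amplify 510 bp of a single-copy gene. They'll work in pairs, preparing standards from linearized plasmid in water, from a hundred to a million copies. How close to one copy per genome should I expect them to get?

The exercise compares equal targets accompanied by very unequal amounts of other material. That is safe only if the accompanying material leaves the response unchanged, and in an exponential process even a small change accumulates over every round.

The genomic wells will have 0.1 ng/µL of DNA, and the plasmid wells less than 0.001. If the plasmid falls behind, the genomic wells will seem to have started with extra copies. So be prepared for answers well above one, possibly by severalfold, which students may blame on pipetting or gene duplication.

The direction is something known from long SYBR assays, where DNA-poor wells can be markedly less efficient although their standard curve looks normal. Its cause is unsettled, and some master mixes may not show it.

Rehearse with your own mix, with and without 0.05 ng/µL of pUC19 lacking primer sites, added to the batch used for every well. Have the class fit log10 baseline-corrected fluorescence against cycle over four to six exponential cycles, and calculate percent efficiency as 100 × (10^slope − 1). Matching efficiencies for plasmid and genomic wells should bring the answer nearer to one.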